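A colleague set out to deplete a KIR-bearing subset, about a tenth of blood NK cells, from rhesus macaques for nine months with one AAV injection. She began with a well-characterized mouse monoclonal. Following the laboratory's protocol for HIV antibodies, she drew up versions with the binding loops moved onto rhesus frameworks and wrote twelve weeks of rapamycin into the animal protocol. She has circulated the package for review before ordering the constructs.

The package omits the construct that should be tested first, which is the original mouse variable domains on rhesus constant regions. Both of her precautions assume that anti-drug antibodies (ADA) will defeat that molecule. However, HIV broadly neutralizing antibodies carry extreme somatic mutation, a feature associated with ADA, and their failure rate may badly exaggerate hers. An ungrafted chimera can sustain depletion for most of a year without drugs. Meanwhile, moving the loops may reduce affinity, and rapamycin acts directly on NK cells.

I recommend replacing the plan with a small pilot. She should preserve both variable domains and use rhesus IgG1 bearing the LS half-life substitutions and a C-terminal heavy-chain tag. A CMV enhancer/chicken beta-actin promoter should drive the two chains, linked by furin-P2A, with three miR-142 target sites in the 3′ untranslated region. She should compare native and codon-optimized forms of each chain and confirm that the highest-yielding pair binds. Animals should be AAV9-seronegative, and all their allotypes of this KIR must be recognized. The dose is 3 × 10^12 genome copies/kg of AAV9, shared among six intramuscular sites, with the rapamycin omitted.

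As a rough guide, blood targets should nearly disappear within a few weeks, and serum antibody should level off in the tens of µg/mL, with wide variation. A few µg/mL of ADA near peak expression is compatible with success. Her grafts become worth ordering if ADA keeps increasing as antibody plummets and the subset reappears. Tag staining will show whether apparently missing cells are merely coated. She should also count KIR-positive CD8 T cells, which may be lost too.

Success is not assured. The evidence covers only one antibody in few animals, with SIV infection as a possible contributor, so her pilot should run its full length in uninfected macaques.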